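Contaminant lists are meant to clear stray laboratory DNA from surveys of microbes in deep rock. Because they were compiled mostly from bacterial work, contaminating archaea slip past and are taken for residents. In general, passing a screen says little about kinds that the screen was never built to recognise.

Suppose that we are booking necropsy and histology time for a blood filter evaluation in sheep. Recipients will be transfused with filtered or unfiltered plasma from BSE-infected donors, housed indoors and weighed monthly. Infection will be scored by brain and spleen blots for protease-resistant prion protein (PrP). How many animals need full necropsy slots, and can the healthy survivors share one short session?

The timetable rests on a screen established for classical disease, which may clear anything that looks different. The blot corresponds to the bacterial list, and atypical infections to the archaea, although the link is one of logic only. Mice given vCJD blood intravenously can have PrP deposits only in the spinal cord, even when old and apparently healthy, or transmissible disease without detectable abnormal PrP. Plasma favours these forms, so the filter could get undeserved credit.

In sheep this is a suspicion, which cord histology should help settle. Blanks can expose archaea, but negative controls cannot expose a missed infection, so book as follows.

1. Give every animal a full slot, including healthy survivors and age-matched recipients of uninfected plasma, and examine gait beforehand.
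2. Allow time to remove the entire cord. Fix cervical, thoracic and lumbar lengths, freezing pieces between them.
3. Schedule immunohistochemistry on brain, spleen and cord, with blind lesion scoring, whatever the blots show.
4. Hold the analysis until efficacy can be compared for blot-positive animals, all PrP-positive animals, and those plus animals with unexplained signs or lesions.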